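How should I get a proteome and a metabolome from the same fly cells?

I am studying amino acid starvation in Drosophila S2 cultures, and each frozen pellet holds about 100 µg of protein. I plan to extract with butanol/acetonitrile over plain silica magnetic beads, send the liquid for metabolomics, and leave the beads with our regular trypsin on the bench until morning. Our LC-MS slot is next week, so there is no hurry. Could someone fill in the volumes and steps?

Best answer: Change the digest, even though you have time to spare. On these beads, heat-stable rapid trypsin at 60 °C should identify roughly a quarter more proteins than regular trypsin left overnight at room temperature. The aggregated protein may be hard to reach without heat, although that explanation is untested.

1. Add 420 µL of cold n-butanol:acetonitrile (3:1) to each pellet, followed by 80 µL of aqueous beads at 10:1 beads:protein, which is 1 mg for you. Both 400 nm and 700 nm beads suit proteomics, but 400 nm tends to give more metabolite features.
2. Sonicate cold for five minutes and rest the tubes on ice for five more.
3. Put them on a magnet and collect the liquid for metabolomics.
4. Resuspend the beads in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide.
5. Add 10 µg of rapid trypsin (1:10) and shake at 1,000 rpm and 60 °C for 40 minutes. If cost matters, 4 µg (1:25) for 60 minutes is nearly as good. Going on to 90 minutes is unlikely to help. Do not assume your regular trypsin survives this heat.
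6. Recover the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

The evidence for this is narrow and may not carry over to insect cells, so prepare about four replicates each way at equal protein input. Judge them on protein and peptide identifications, sequence coverage and quantitative reproducibility.

Do not let missed cleavages decide. The overnight digest can have the fewest while also finding the fewest proteins, since anything still stuck to the beads never enters that statistic.

The advantage belongs to the enzyme, dose, buffer and temperature together, so it does not show that long incubation is harmful. Overnight digestion at 37 °C, or another bead coating, would need its own check.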